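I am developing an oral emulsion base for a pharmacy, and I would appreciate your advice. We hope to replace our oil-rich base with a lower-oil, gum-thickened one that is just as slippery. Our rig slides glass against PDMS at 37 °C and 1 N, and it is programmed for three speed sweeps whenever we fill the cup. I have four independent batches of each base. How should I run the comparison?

Fill the cup afresh for every batch, and rest the sample five minutes before each sweep. For each base, calculate friction means and standard deviations across the four fills, keeping each speed and sweep number separate. Compare the bases sweep by sweep, starting with the first.

Successive sweeps describe increasingly worked material. Your thickened base might become as slippery as the original only after shearing, which excluding sweep 1 would conceal. This expectation comes from foods, so check whether your bases show a drop that recurs with each fresh fill.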